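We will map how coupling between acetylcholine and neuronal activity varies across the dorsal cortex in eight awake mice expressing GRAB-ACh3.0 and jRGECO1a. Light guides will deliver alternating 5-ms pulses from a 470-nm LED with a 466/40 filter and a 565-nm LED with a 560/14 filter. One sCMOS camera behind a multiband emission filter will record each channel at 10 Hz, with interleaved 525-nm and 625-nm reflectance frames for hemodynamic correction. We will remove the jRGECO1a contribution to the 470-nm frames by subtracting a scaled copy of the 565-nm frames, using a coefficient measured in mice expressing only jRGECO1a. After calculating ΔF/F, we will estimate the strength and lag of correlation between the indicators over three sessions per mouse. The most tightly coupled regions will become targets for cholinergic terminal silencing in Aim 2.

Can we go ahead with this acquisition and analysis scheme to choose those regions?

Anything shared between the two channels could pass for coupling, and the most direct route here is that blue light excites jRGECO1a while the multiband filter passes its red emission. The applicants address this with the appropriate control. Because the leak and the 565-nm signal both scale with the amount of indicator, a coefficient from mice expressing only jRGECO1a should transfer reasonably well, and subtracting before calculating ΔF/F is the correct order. Could leakage also run the other way? Light near 560 nm barely excites GRAB-ACh3.0, but that may not be all that reaches the brain. It has been found in limited testing of these sources, and is not evident from their labels, that phosphor-converted 565-nm LEDs also emit near 425 nm and that a 560/14 filter can let this through. Any green fluorescence it excites will pass the multiband filter and be recorded as calcium. The two channels would then share a signal, which could make regions with strong GRAB expression look tightly coupled. The subtraction would also be using a contaminated reference. How much this matters depends on the sensor and optics, and has to be measured.

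The applicants should not choose targets with the scheme as it stands. They should fit a 450-nm longpass filter after the 565-nm LED, then compare red frames from a specimen expressing only GRAB with the filter in and out. A fall larger than its normal transmission loss identifies the leak. Calibration and mapping can then proceed with the filter installed.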